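Recording sodium currents in cultured neurons is meant to reveal whether a peptide can reduce them by detaching a channel from its anchor. Resting cells suggest that it cannot. Chemically sensitized cells show that it can, probably because they send out extra channels that need securing. Some effects exist only alongside another signal.

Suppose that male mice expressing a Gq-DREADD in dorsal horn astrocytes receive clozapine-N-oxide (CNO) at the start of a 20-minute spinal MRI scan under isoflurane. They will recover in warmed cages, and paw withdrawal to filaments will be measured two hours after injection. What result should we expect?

Again an intervention meets an idle system, where its capacity is easily underrated.

| Cultured neurons | Mice |
|---|---|
| Peptide | Astrocyte activation |
| Resting state | Lying anesthetized |
| Sensitization | Touch and movement |

Suspect little threshold change, which would not show that astrocytes are unimportant.

The match is incomplete, because direction seems to be at stake. In male rats, nociceptive synapses appear to strengthen with early tactile input and weaken without it, which may explain why anesthesia at dosing can abolish hypersensitivity at awake testing. That does not justify predicting analgesia. To check in mice, add a group injected awake and freed immediately, with CNO-treated control-vector mice in both conditions. If mice behave like rats, only awake dosing should lower thresholds relative to controls.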